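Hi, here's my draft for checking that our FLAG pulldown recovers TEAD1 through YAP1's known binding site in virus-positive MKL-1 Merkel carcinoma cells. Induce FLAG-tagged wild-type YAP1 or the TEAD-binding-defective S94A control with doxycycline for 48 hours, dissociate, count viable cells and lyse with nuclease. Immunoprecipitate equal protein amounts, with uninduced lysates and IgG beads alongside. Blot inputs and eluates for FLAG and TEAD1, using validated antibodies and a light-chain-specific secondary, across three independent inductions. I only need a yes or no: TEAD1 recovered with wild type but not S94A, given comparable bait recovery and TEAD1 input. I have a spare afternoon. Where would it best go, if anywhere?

Induced YAP1 is an active transcriptional regulator as well as a bait. Virus-positive Merkel carcinoma cells normally express little of it, and 48 hours of wild-type expression could slow growth, change adhesion or alter TEAD1 abundance in ways that S94A does not. That would matter if unequal starting material were mistaken for unequal binding. Here, viable cells are counted, protein is equalized, and interpretation already requires comparable TEAD1 input and bait recovery. Doxycycline can affect mitochondrial translation, but both constructs receive it, so it cannot readily explain a difference between them.

Dissociating MKL-1 aggregates disturbs cell contacts and may shift YAP1 phosphorylation and localization. This could reduce recovery, but would not create a dependence on serine 94. Lysis also mixes compartments, permitting proteins to associate in the tube. That would limit a claim about complexes in intact cells, whereas the present question concerns only the binding site through which the pulldown works.

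Nuclease releases chromatin-bound TEAD1 and removes DNA that might bridge unrelated proteins. The YAP1–TEAD1 interface does not require DNA, so digestion should leave it intact. Beads and FLAG antibody offer surfaces for nonspecific binding, but the IgG beads and uninduced lysates reveal that background. S94A carries the same tag and controls for sticking elsewhere on the bait.

The capture antibody can also shed heavy chain, which runs near 50 kDa, close to TEAD1, and could imitate or obscure the decisive band. The light-chain-specific secondary addresses this, leaving its antibody signal near 25 kDa, well away from both proteins. Any residual antibody band would also appear in the uninduced eluate.

Each credible route to a misleading yes is thus covered, and a failed induction or capture would be visible on the planned blots. Three independent inductions are sufficient for a qualitative answer. The spare afternoon is not needed for this experiment, so run the draft unchanged and spend the time elsewhere.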